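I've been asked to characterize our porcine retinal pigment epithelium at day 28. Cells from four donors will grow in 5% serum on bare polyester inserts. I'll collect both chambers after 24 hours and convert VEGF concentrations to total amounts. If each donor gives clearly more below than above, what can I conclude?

I'd be reading direction from what accumulates on either side of a cell layer. That can mislead when an added layer intercepts one stream, or when sampling ends before a difference develops. Those are the suspected reasons why four-hour VEGF ratios can make polarized cells on coated inserts look unpolarized, and why coatings are better ranked by membrane marker localization.

My inserts have no coating, however, and collection lasts a full day. These are conditions in which basal bias ordinarily shows, and using amounts accounts for the unequal volumes. I'll run the assay as planned and, given that result, report the normal, mainly basal VEGF secretion expected of polarized cells.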